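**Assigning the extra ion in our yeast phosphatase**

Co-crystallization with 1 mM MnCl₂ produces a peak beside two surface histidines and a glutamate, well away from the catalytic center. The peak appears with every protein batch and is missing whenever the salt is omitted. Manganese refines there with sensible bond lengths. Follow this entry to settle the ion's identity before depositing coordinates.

The customary check uses only manganese's edge, which can look convincing even when contaminating zinc holds most of a salt-dependent site.

1. Excite fluorescence at roughly 12 keV to find candidate metals.
2. Measure one crystal at 6.50 and 6.60 keV for manganese, and at 9.60 and 9.70 keV for zinc. Bracket other candidates' edges too, because fluorescence cannot locate them.
3. Compare sulfur-normalized anomalous peaks within each pair. Manganese also scatters at zinc's edge, so only a jump identifies the element.
4. Deposit a mixture if several edges respond, since one label would misrepresent the site.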